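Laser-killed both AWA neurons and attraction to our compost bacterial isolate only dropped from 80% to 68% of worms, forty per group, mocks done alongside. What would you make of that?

Most of the attraction survives without AWA, and you can't yet say that the drop is real. Your numbers are about 32 versus 27 worms out of 40, giving a p value near 0.3. The 95% interval runs from roughly a 7 point increase to a 30 point decrease, so both no effect and a substantial contribution remain possible. If this is a two-choice assay where chance is 50%, even the amount of attraction remaining is quite uncertain.

My best bet is that other neurons carry the response. Bacteria release a blend of odors, and AWC is the obvious candidate, with ASE and others contributing if soluble cues reach the worms. The next possibility is that a strong lawn or late endpoint hides a defect, because worms that wander into food tend to stay. Incomplete killing is also worth checking, especially if you operated after L1. Confirm loss of an AWA marker and test some operated animals on 1:1,000 diacetyl, which should attract them poorly, with 1:200 benzaldehyde as an AWC control.

Before doing more surgery, I'd switch to strains, since detecting a difference this size takes about 200 worms per group. Compare wild type, odr-7 for loss of AWA function, a genetic AWC ablation line and the combination. Run three or four plates of about 100 worms per strain on each of three days, treating plates as replicates. A large loss with AWC ablation alone makes it the main route, while a loss only in the combination indicates redundancy. If attraction survives both, try odr-7 with tax-4, which disables a much wider set of sensory neurons.

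In those assays, test the culture neat and at tenfold and hundredfold dilutions against its growth medium, put azide at the spots to capture first arrivals, and score at 15, 30 and 60 minutes. Putting the bacteria on an agar plug on the lid will tell you whether odor alone is enough.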